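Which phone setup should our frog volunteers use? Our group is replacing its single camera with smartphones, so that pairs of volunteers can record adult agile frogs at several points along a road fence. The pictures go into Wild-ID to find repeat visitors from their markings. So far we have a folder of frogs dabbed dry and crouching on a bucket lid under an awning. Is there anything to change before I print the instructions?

Yes, have each pair photograph the frog underwater. Whatever the camera, dried skin casts tiny shadows under an awning, which software can treat as markings, and crouching conceals the leg pattern.

Issue plain tubs for shallow, clean, amphibian-safe water. One volunteer briefly submerges the rinsed frog by its ankles, back upwards, gently drawing the legs rearwards without twisting, fully straightening or covering them. The other shoots from directly above, shaded and without flash, once ripples settle. Water suppresses shadows and gloss, while holding makes the pose repeatable. Check your phones and software on known recaptures.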